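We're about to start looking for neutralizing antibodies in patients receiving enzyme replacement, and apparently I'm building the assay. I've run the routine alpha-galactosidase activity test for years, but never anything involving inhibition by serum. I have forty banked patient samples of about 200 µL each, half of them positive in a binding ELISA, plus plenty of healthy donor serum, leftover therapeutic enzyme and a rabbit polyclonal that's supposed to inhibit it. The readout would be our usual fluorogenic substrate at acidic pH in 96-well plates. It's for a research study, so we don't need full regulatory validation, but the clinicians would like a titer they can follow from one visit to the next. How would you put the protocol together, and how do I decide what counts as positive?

I'd preincubate a fixed amount of therapeutic enzyme with diluted serum, run your usual assay, and report the dilution giving 50% inhibition. Develop it with rabbit antibody spiked into donor serum to spare the patient samples.

1. Choose the lowest enzyme concentration giving a robust, linear signal, around ten times blank or more. Dilute it with 0.1% BSA and check that it survives preincubation, because it is unstable at neutral pH.
2. Try donor serum at 1:5, 1:10 and 1:20, and pick the lowest dilution giving consistent recovery.
3. Mix 10 µL diluted serum with 10 µL enzyme in duplicate for 15 to 30 minutes at room temperature. Add acidic substrate, incubate and stop as usual. Confirm that the rabbit antibody inhibits, since low pH can weaken binding. If it fails, try a strong ELISA positive before blaming the assay.
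4. On every plate, include pooled donor serum plus enzyme as 100% activity, low and high positive controls, and each serum without added enzyme for background subtraction.
5. Test 30 to 50 individual donors over three runs. Set the screening cutoff at mean inhibition plus 1.645 standard deviations, or the 95th percentile if skewed. Check that your ELISA negatives behave similarly.
6. Call a sample positive if it exceeds the cutoff on repeat and loses inhibition after protein G depletion, compared with mock beads. This weeds out the expected 5% false positives.
7. Titrate positives through eight twofold or threefold dilutions, keeping total serum constant with donor pool. Fit the curve and report the reciprocal dilution at 50% inhibition. Report confirmed samples that never reach 50% as positive below the titer range.

Budget about 100 µL per patient and aliquot on first thaw. Ask for samples drawn just before infusion, because circulating drug masks antibody. For follow-up, keep one enzyme lot and rerun the previous visit alongside the new one, treating twofold changes cautiously and fourfold changes as probably real.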